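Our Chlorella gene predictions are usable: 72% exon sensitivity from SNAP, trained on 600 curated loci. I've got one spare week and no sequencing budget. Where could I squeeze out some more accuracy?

I'd spend the week adding evidence from public data, which usually gains far more than tuning SNAP.

1. Set aside about 150 curated loci and retrain SNAP without them, so you have a fair baseline. Track precision as well as sensitivity.

2. Search the SRA for RNA-seq from your species and align it with HISAT2, capping introns at about 5 kb. Check the mapping rate on a million reads first, since strains labelled Chlorella can be very divergent.

3. Run BRAKER3 on the soft-masked genome with those reads, the OrthoDB Viridiplantae proteins and other Chlorella and Micractinium proteomes. If no reads map well, use protein-only mode. Allow two or three days.

4. Combine the results with SNAP in EVidenceModeler, starting with weights of 1 for SNAP, 5 for BRAKER and protein alignments, and 10 for assembled transcripts. Keep the combination only if it beats BRAKER alone on your held-out genes.

5. Use the last day to inspect 30 or so remaining errors in a browser, looking for systematic problems such as fused neighbours or GC-rich coding sequence masked as repeats.

While BRAKER runs, retrain SNAP with 250, 500 and 1,000 bases either side of each gene. Long flanks can lower its exon accuracy, though Chlorella may differ. Choose the length on half your held-out loci, saving the rest for step 4.

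If BRAKER won't install, train AUGUSTUS on your remaining 450 loci, run optimize_augustus.pl and supply hints from miniprot protein alignments.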